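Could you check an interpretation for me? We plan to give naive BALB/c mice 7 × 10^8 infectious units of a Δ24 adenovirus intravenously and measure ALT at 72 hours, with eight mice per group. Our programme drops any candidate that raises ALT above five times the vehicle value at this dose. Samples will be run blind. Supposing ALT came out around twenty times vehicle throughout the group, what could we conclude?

You would be judging an injury that changes over time from one sample. That misleads when damage comes and goes outside the sampling window and a normal value is taken for safety. With these viruses, a rise near 12 hours, probably from capsids killing the liver's Kupffer cells, can vanish before the 48–72 hour window of injury linked to viral gene expression. Labs differ on the late rise, so anyone claiming safety must check both times in their own system.

Your rule, however, needs only one exceedance, and you would have it. An early rise may well have occurred too, but no 12-hour value could cancel the later one. Conclude that the vector fails your criterion at this dose in these mice, and drop it on the single bleed.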